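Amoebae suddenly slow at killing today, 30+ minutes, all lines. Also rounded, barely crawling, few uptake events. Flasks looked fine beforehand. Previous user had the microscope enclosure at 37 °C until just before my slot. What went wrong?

Almost certainly the amoebae were heat stressed. Dictyostelium is happiest at 21 to 23 °C and struggles above about 27 °C, and the stage and objective stay warm long after the heater goes off. That fits rounding, poor uptake and slow killing in every line from healthy flasks.

Turn off all heaters, including any on the stage insert or objective, and open the enclosure. Allow one to two hours, possibly longer, then measure the temperature in a dish of water at the imaging position. The enclosure's air sensor will read cool well before the metal does, and an immersion objective carries heat straight into the sample.

Once the dish holds at about 22 °C, start again with fresh cells from the flasks, and exclude today's affected recordings. Try the parent strain first, leaving a duplicate dish on the bench. Both should spread and crawl within 15 to 20 minutes.

If only the microscope dish rounds up, look for remaining heat, then reduce the illumination. If both do, remake the buffer and use new dishes. Should the microscope not cool in time, rebook, as your flasks will be fine provided they stayed outside the enclosure.

In future, take the first slot of the day or ask for the heating to be switched off the night before.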